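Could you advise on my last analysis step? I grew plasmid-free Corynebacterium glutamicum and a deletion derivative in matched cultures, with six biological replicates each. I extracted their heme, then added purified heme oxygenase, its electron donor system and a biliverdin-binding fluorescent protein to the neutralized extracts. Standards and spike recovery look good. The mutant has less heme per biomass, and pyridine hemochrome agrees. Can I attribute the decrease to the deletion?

Yes, go ahead with the ordinary comparison. A heme-consuming sensor can misrepresent a deletion when cells carry it during growth, because even uninduced expression may alter heme differently in each genotype. Your oxygenase was added after extraction, so both strains grew free of it.

Divide mean mutant heme per biomass by the wild-type mean, and calculate a confidence interval from the biological replicates. Report that ratio as the deletion's effect in your medium, with the hemochrome result alongside it. You need no additional sensor controls in the cultures.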